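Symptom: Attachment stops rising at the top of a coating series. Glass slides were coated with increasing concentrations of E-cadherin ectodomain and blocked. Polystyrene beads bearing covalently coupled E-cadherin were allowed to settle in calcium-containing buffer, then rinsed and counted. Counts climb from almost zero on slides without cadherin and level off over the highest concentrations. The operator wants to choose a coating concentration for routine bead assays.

Choose the lowest concentration comfortably on the plateau and keep coating as usual.

Flat responses can mislead when living cells are cultured on glass, because they apparently deposit proteins that support attachment and conceal the coating's effect. That situation calls for a passivated background with the protein tethered at known spacings. Beads secrete nothing, however, and these scarcely bind without cadherin, so read the plateau as ordinary saturation of the assay.

Evidence for masking varies among labs even with cells. Check your own baseline by retaining a cadherin-free slide in each run.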